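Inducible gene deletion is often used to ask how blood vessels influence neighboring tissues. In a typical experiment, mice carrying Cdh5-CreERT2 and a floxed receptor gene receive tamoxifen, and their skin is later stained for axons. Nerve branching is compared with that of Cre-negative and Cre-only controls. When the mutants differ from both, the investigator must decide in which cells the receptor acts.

This design implicates Cdh5-expressing cells, which in skin include both endothelium and perineurium. Perineurial cells ensheath nerve bundles, express VE-cadherin and undergo recombination, and receptor loss within them can alter branching. Neither control separates these candidates. To test the sheath, delete the gene with Krt19-CreERT, which spares skin vessels, and compare branch points per reporter-positive nerve structure against reporter-bearing controls at the same hair cycle stage. A matching phenotype supports a perineurial role, although sparse recombination makes a negative result inconclusive. An endothelial assignment requires a driver verified to spare perineurium.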